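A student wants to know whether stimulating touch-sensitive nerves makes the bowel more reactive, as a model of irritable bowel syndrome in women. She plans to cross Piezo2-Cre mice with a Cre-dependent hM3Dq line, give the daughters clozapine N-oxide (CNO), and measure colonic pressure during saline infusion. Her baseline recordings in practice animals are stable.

**1. How should she confine hM3Dq to colonic afferents from the outset?**
She should inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colon wall of Piezo2-Cre mice lacking the hM3Dq allele. After two months, she can give 2 mg/kg CNO intraperitoneally, watching their breathing.

**2. Why not keep the cross and adjust the dosing?**
Doses that males tolerate cause labored breathing or death in these females. Neither lower doses nor intrathecal delivery has provided a safe, effective window.

**3. Why include males?**
Limited evidence suggests females may show no hypersensitivity despite good expression. Responding males show that the procedure works.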